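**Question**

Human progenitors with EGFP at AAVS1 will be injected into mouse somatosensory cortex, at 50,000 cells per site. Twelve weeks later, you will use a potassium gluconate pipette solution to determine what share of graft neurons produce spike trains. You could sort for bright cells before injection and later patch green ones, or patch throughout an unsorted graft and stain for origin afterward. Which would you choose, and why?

**Model answer**

The first design treats transgene expression as universal at the time of measurement. Wherever some cells fail to express a construct, they can go on functioning unnoticed, and the result misrepresents the intended population. In electroporated mast cells, for instance, those lacking the plasmid still secrete and mask its effect. A day of antibiotic selection helps because it removes many of them just before the assay.

Sorting cannot do that job here, because nonexpressing cells may arise afterward. Human progenitors can shut down EGFP while becoming neurons, despite its position at AAVS1. If this accompanies maturation, as limited evidence suggests it might, green cells will make the graft seem less excitable and less connected than it is.

I would choose the second design, filling cells with a red dye and confirming human neuronal identity with STEM121 and MAP2. In sections, I would select human neurons blind to EGFP and measure the fraction f with targetable native fluorescence. With spike-train proportions v in visible neurons and u in invisible ones, I would report fv + (1 − f)u for each mouse.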